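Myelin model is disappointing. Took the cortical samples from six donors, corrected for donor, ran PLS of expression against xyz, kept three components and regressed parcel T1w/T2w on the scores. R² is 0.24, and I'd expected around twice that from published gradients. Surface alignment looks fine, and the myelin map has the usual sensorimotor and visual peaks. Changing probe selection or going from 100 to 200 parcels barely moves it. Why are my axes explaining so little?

My best bet is that you trained on cortex alone. PLS against xyz selects expression patterns that track position, so within cortex you tend to get three nearly linear ramps. Myelin has separate sensorimotor and visual peaks, which ramps fit poorly.

To check, regress T1w/T2w on parcel xyz, and separately on the first principal component of cortical expression. If xyz gives about 0.24 and PC1 does much better, your data are fine and the axes are the limitation.

I'd consider these causes in order:

1. Your axes may need the whole brain, even though your target is cortical. Cortical expression is comparatively uniform, and contrasts with subcortex, brainstem and cerebellum help PLS find brain-wide axes that can track myelin better. Refit on all samples against standardised (|x|, y, z), which pools the hemispheres. Correct for donor across that full set, since normalising each structure separately erases those contrasts. Only then extract and parcellate the cortical scores. The gain isn't guaranteed, so bootstrap the R² difference from your current model. Check the paper's sample count too, since roughly 3,500 means whole brain.

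2. Your benchmark may come from PCA, or from PLS with myelin as the response. Cortical PC1 follows T1w/T2w closely, so it is the natural choice if you simply want an expression axis that tracks myelin. Keep genes with consistent patterns across donors, such as the top half by differential stability. If you fit to myelin directly, evaluate on spatially held-out parcels.

3. Noisy parcel scores may be diluting the fit, which I'd suspect if PC1 also does badly. Use the left hemisphere, since only two donors have right-sided samples, normalise each gene within donor, and drop parcels with only one or two samples. The abagen package provides a good reference pipeline.

If the gap remains, apply the authors' gene weights to your matrix, if available. Recovering their R² points to your fitting, while missing it points to preprocessing or evaluation. Report the xyz baseline and a spin test with the final model, because smooth maps can fit well by chance.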